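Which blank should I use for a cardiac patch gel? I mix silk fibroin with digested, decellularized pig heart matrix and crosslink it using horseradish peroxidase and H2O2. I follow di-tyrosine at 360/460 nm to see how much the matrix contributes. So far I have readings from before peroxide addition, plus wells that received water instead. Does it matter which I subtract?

Both can mislead you. With enzyme and peroxide together, matrix fluorescence can sink for roughly ten minutes, and further at higher peroxide doses. Neither blank undergoes that reaction. Evidence across tissues is lacking, so run your heart matrix alone, at each concentration, with both reagents. If it dips, zero those wells where their average bottoms out, keep the curve from there onward, and report the drop separately. Zero silk and blends at the start. Then plot each blend against silk plus matrix, allowing that the components may not simply add up.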